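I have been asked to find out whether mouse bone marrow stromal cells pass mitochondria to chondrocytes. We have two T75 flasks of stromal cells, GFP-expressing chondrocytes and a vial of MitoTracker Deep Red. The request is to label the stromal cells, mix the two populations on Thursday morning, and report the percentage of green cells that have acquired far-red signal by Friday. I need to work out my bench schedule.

I should stain on Wednesday morning and give the donors 24 hours in dye-free medium before mixing. Staining on Thursday is tempting, but rinses mostly clear dye outside the cells. What is inside keeps seeping out, even after an hour's rest, and would light up the chondrocytes' own mitochondria. I would count that as transfer.

So on Wednesday I will label the attached cells at 100 nM for 20 minutes at 37°C, rinse with PBS, wash five times with medium and return them to the incubator. On Thursday I will discard the medium, rinse, trypsinize and wash the pellet twice before mixing 1:1.

The day's wait rests on microscopy of only a few cell types, so I need my own check. I will put stained donors above chondrocytes in a 0.4 µm insert for the whole assay. Those recipients should match an unstained-donor control in both percent positive and median fluorescence.

Dye could still cross cell contacts, so I will look for discrete labeled organelles by confocal microscopy and confirm anything important with a mitochondrially targeted fluorescent protein.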